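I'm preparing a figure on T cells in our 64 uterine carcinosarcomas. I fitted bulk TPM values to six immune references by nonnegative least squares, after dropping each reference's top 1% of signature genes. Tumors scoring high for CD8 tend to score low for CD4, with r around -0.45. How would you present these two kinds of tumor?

Hold off on defining two kinds. A few signature genes hugely expressed in your tumors could dominate the squared error, tipping shared T cell signal toward either subset. Your reference filter cannot catch them.

Find each tumor's highest remaining signature gene, pool those names, and strike them from all 64 tumors and the references. Refit, and repeat until r exceeds -0.3. Plot those estimates, disclosing the lost genes and both correlations. Crossing this rule-of-thumb threshold validates nothing, so seek subset staining. Combine the subsets only if pruning fails or exhausts their markers.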